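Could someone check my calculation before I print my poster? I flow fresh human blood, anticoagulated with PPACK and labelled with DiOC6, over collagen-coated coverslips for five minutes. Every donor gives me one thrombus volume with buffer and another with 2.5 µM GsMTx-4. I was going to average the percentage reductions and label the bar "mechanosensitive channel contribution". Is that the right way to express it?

That label may claim too much. Your dose also knocks about 40% off platelet P2X1 calcium responses, and this ATP-gated channel helps thrombi grow in blood, so your bar can mix both effects.

Add two solvent-matched runs per donor: 1 µM NF449 to block P2X1 completely, and NF449 together with GsMTx-4. Then plot 100 × (1 − volume with both/volume with NF449 alone). Check beforehand that your NF449 eliminates α,β-methylene ATP responses in washed platelets with apyrase and calcium. Call the bar "P2X1-independent, GsMTx-4-sensitive component", and state the denominator.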